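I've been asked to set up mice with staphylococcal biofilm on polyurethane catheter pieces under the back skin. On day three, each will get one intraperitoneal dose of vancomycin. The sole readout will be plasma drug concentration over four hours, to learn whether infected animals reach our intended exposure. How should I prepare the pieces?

I pause at the combination of an injected agent and a target sitting in a recess. Whatever is applied from outside can seem feeble if something blocks its way in. Here, tissue and immune cells plug the tubing, probably sheltering the bacteria inside, so colony counts can make an active antibiotic look useless. That is why efficacy studies use pieces split lengthwise and laid open side down.

For that to mislead me, though, my measurement would have to depend on drug reaching the lumen. I'm measuring it in blood. The tubes may well plug, but they hold only microlitres, a negligible share of the volume through which the dose spreads.

I'll use ordinary intact pieces, 1 cm long, which grow biofilm well. I'll coat them in serum overnight, incubate them with about 10⁶ cells/mL for 90 minutes at 37°C, rinse them and implant them whole.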